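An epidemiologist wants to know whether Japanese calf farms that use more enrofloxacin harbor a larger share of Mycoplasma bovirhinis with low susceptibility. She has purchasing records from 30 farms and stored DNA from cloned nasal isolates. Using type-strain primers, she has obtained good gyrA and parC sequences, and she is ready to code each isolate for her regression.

**Is the outcome ready to code?**
No. Most Japanese isolates examined carry the divergent homolog parC′, which can harbor Ser80 substitutions while parC reads wild type. Overlooking it could hide about half the mutants and distort farm comparisons.

**How should she obtain it?**
She should sequence gyrA, parC and parC′ with separate primers, scoring low susceptibility for a GyrA Ser83 change plus a Ser80 change in either homolog.

**What needs checking before modeling?**
She should measure inhibitory concentrations for some parC′-only mutants and predicted susceptible isolates, because the link rests on association.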